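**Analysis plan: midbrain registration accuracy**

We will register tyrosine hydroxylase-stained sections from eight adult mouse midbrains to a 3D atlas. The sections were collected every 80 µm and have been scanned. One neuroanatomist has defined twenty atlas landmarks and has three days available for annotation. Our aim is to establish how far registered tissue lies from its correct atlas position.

Because her errors could dominate landmark distances, even with perfectly repeatable marking, we will reserve annotation time for a simulated stack. We will reslice the atlas obliquely, modify its contrast and impose saved, realistic deformations, defining the true mapping G. Our unmodified pipeline will estimate T. Blinded, she will place a mark h for each landmark a, whose true section position is s.

Outcomes will be annotator error |G(h) − a|, algorithm error |T(s) − G(s)| (an optimistic estimate) and combined error |T(h) − a|. Real brains' distances will appear alongside, labelled as combined, without subtraction.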